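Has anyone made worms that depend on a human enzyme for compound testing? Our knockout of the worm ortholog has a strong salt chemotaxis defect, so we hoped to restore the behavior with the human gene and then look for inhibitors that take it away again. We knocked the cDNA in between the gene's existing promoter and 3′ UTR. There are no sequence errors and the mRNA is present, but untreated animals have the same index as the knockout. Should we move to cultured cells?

Concluding that the enzyme cannot work in worms could cost you a perfectly good screen. A correct, transcribed insert between native flanks can act like a null even when the protein can substitute at single copy. Human PTEN at daf-18 behaves this way, yet rescues in the layout below.

1. Rebuild the locus, which is the change that matters most. The order is native promoter, GFP::T2A, in-frame human coding sequence with stop codon, unc-54 3′ UTR, and a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP.

2. Starting from wild type, cut just after the start codon and repair with roughly 500 bp arms flanking the worm reading frame. Leave the cassette in place. Expression begins on integration, and the marker helps with crosses.

3. Use the same guide and arms to make a null without the human gene.

4. Test the new strain, that null and wild type on one day. Let a 50 mM NaCl plug form a gradient overnight, then give 100–200 adults per plate 40 minutes. The index is (A−B)/(A+B), with A animals in the salt zone and B in the control zone. Treat plates as replicates. Rescue may be incomplete, but it must stand well clear of plate scatter.

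5. If it still fails, overexpress the cDNA in the relevant tissue from an extrachromosomal array. Rescue there suggests that the knock-in's expression needs more work, whatever RT-PCR says.

6. Before screening, put a known inactive version into the identical layout. It should resemble the null. Build any other variants likewise and compare them with the reference human strain.

The evidence covers just one gene, so step 4 is your own check. Low protein is an unproven explanation, the UTR's role has not been isolated, and codon optimization and added introns are untested alternatives here. Don't use this design if native 3′ UTR regulation is essential. It also cannot fix incompatibility with worm partners.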